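A slowly creeping fluorescence trace is easily misread as a finished reaction. When DNA displaces a strand from the synthetic analogue PNA, timings taken from all-DNA reactions promise an early finish. The real reaction is some ten times slower or worse, probably partly because PNA holds its partner so firmly.

Guide design for RNA editors has a similar trap. Some editors erase a methyl mark from a distance, but one carrying only the enzyme's catalytic portion can fail unless its guide overlaps the mark, possibly because that portion binds RNA poorly. In both cases, inherited numbers describe the predecessor and disguise the newcomer.

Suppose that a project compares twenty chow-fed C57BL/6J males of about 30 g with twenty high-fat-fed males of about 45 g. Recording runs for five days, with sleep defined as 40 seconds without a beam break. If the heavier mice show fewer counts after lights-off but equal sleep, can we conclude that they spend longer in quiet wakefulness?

That reading depends on a definition inherited from one group holding in the other. Lean mice supplied it, as DNA supplied the timings and earlier editors the reach, and it makes obese mice look lean. Although one might expect sedentary animals to be overscored as asleep, their extra one to two hours of daily EEG sleep can vanish. Wider bodies may break beams more readily, but this is untested. The supposed quiet wakefulness could therefore be missed sleep. Unlike the timings and guides, this rule has no established adjustment, so proceed as follows.

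1. Report counts as locomotor activity, by phase and in two-hour bins, stating that they cannot establish whether sleep differs.
2. Take no comfort from agreement at 20, 30 or 50 seconds, which also fail against EEG.
3. Measure sleep by EEG/EMG, including after recent diet changes, when sleep and activity can diverge.
4. Confirm that the recording conditions preserve normal high-fat weight gain.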